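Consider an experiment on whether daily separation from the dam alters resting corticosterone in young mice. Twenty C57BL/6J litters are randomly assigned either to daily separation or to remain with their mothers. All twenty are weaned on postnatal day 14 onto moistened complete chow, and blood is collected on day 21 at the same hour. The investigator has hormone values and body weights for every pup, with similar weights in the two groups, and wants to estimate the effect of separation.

Both groups were weaned at the same age onto the same complete food. Diet becomes a concern when early-weaned pups live on low-protein, vitamin-free recovery gel, which can stunt growth and raise corticosterone, or when an effect obtained on gel is used to predict one on chow. Neither happens here, so the ordinary analysis is right. Average the values within each litter, compare the two sets of litter means with a t test, and report the difference and its confidence interval as the effect of daily separation under these conditions.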